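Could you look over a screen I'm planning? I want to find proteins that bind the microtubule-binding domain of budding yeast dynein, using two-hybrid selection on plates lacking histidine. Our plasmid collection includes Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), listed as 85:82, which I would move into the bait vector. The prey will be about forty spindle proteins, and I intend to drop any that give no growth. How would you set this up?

Change the bait first. Join Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, keeping the globular body of SRS. This graft can activate the histidine reporter alone, and 5 mM 3-aminotriazole is a workable way to limit that background.

Despite its listing, your plasmid has its stalk helices aligned in the weak-binding 89:82 register. The true 85:82 fragment starts four residues later, at 3019. Yours binds microtubules about ninefold more weakly than the graft, and two-hybrid misses its interaction with She1, a real partner that the graft detects. Blank plates would therefore exclude nothing.

If follow-up work with purified proteins requires the native stalk, use 3019–3309 cross-linked through K3077C/A3250C, without reducing agents.

Is the new bait sure to work? You can rely on its tighter microtubule binding and its detection of She1, but whether it helps with other partners isn't established. Run the screen with the graft, and include She1 as your positive control.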